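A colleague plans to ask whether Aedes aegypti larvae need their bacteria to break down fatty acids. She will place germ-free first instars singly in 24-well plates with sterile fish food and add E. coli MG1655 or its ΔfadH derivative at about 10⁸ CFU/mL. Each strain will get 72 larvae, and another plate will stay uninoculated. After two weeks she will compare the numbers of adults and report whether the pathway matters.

The plan needs a low inoculum as its main test. At about 10⁸ CFU/mL, this knockout brings as many larvae to adulthood as wild type. From a low inoculum it falls short, with only about half to two-thirds becoming adults, even though it multiplies similarly and colonizes them. As written, her experiment would make β-oxidation look dispensable. I would revise it as follows.

1. Establish the low dose. Start at a nominal 10³ CFU/mL and plate the inoculum to learn what the wells really receive. Check that wild type reliably supports development there, and raise the dose if it does not.
2. Run both strains at that dose and at about 10⁸ CFU/mL. Judge the mutant against wild type at the matching dose, and keep the uninoculated plate as the axenic control.
3. Keep the larvae separate, give them equal rations and inspect them daily for 14 days. Record the proportion reaching adulthood, along with stalling, deaths and timing.
4. Count CFU in the water over time and in larvae, including fourth instars. Adult numbers cannot tell her whether the bacteria were scarce or were present but gave poor support.

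She should then read the counts and the development together. A shortfall confined to the low dose, with normal counts, calls for further work at that dose and for complementation to confirm that fadH is responsible. If counts are low as well, she must resolve growth or colonization before claiming a metabolic role, and an intermediate dose is the first thing to try. If the two doses agree, she has no sign of masking for her strain.

I would approve the experiment once the low-dose groups and bacterial counts are added, and would accept no claim that the pathway is unnecessary from the heavy dose alone.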